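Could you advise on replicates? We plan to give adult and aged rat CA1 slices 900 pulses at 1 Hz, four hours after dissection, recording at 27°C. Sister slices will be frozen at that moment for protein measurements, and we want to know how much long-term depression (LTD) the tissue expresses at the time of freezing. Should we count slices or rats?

One early test of young and old tissue does raise the possibility of mistaking slow for unable. That mistake requires reading the result as eventual capacity. It happens with 1 Hz LTD, which develops for hours after slicing and more slowly with age, so capacity comparisons belong on the plateau, at about 5–7 hours.

You, however, want the state of the tissue when it is frozen. Any lag is part of that state, and later catching up cannot change your answer. Keep the four-hour trains, and count rats as the independent units. Average the slices within each animal, and pair that value with its protein measurement.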